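A pharmacologist would naturally assume that a compound, once decayed, does nothing. I've been reading that this fails for S-nitrosocysteine, a nitric oxide donor. Stock left in light and air can nearly silence receptor responses in brain slices, including one that fresh stock strengthens. Unidentified decomposition products are probably responsible.

Immunologists have a similar difficulty with the control DNA strand for the receptor blocker IRS661. It can provoke cytokine release from mouse immune cells, for unknown reasons, yet inhibit responses at higher doses and make the blocker seem feeble. In both cases, removing the known activity is mistaken for removing all activity.

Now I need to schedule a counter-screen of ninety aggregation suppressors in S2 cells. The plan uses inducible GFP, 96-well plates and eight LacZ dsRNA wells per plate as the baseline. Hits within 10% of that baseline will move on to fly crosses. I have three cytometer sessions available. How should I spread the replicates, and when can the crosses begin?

My LacZ dsRNA, like the spent donor and the control strand, is presumed blank because of what it lacks. Those cases can't tell me the direction of any error, but non-targeting dsRNA is known to be capable of lowering a reporter, possibly through a single host match. If mine does, equally suppressive hits will pass, and I'll waste crosses on them. Replication would only make the biased ratios more precise.

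The schedule therefore has to establish that "same as LacZ" means "unchanged". Before plating, I'll search both strands for 19-nucleotide matches to fly transcripts. Each session will be an independent experiment, with untreated wells and a second, unrelated dsRNA on every plate, all induced alike. Crosses can begin if the confidence intervals put both controls well within 10% of untreated cells. If only LacZ is down, I'll first retest the retained hits against the clean control in both reporter and aggregation lines.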